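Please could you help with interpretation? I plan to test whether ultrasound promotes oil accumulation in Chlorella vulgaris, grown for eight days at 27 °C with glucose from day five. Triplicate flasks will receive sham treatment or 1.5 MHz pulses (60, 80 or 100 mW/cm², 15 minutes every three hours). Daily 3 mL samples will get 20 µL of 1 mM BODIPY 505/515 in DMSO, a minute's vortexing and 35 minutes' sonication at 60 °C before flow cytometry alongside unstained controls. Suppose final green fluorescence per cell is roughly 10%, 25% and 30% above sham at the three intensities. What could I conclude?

Your cytometer will report how much BODIPY has partitioned into the hydrophobic parts of each cell, chiefly its oil droplets. So it helps to ask how treated cells could look brighter with no extra oil.

One possibility is that ultrasound makes the tough Chlorella envelope more permeable, letting in more dye. With a brief, gentle stain, that could produce a difference of this size. Here, though, every sample gets about 7 µM of a membrane-permeant dye and 35 minutes of sonication at 60 °C. That should disrupt barriers far more than your low-intensity pulses do. Sham cells would have to remain about a quarter less completely stained than the top-dose cells after all that, which seems unlikely. The preparation may damage some cells, but it is shared by all groups, and debris can be gated out.

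Another source is the cells' own fluorescence. Chlorophyll emits mainly in the red, and although heating or stress can add green background, your unstained samples will reveal it if processed identically. It would have to change by 30% of the stained sham signal, which is improbable in well-stained, glucose-fed cells.

Finally, larger cells or clumps give more fluorescence per event. Vortexing, sonication and singlet gating should deal with clumps. Size deserves a look in your forward-scatter data, since a 9% increase in diameter gives 30% more volume. However, a larger cell carrying proportionally more oil still contains more oil, so this mainly limits how you word the result.

You could reasonably conclude that ultrasound increased neutral lipid per cell under these conditions, with roughly 10 to 30% more signal across the intensities. The small step from 80 to 100 mW/cm² suggests levelling off without establishing an optimum. To claim more oil per gram or per flask, you would also need dry mass and an extracted lipid measurement at harvest.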